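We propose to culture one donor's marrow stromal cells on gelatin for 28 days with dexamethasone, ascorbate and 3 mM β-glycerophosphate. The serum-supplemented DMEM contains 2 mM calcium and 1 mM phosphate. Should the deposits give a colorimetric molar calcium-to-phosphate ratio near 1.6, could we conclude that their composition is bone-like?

Review: This resembles designs in which overfeeding a reaction degrades its product. That requires an excess, as when 10 mM supplements encourage nonspecific precipitation. Here, even complete hydrolysis gives only about 4 mM total phosphate, a level compatible with bone-like mineral.

Release from β-glycerophosphate does vary with donor, age and feeding, which makes 3 mM sodium phosphate preferable for comparing phosphate-sensitive markers. You make no such comparison, and at this dose the direct source gives no demonstrably better mineral. Results differ between laboratories, but your planned ratio is the appropriate check. Proceed as written, and report a value near 1.6 as bone-like composition.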